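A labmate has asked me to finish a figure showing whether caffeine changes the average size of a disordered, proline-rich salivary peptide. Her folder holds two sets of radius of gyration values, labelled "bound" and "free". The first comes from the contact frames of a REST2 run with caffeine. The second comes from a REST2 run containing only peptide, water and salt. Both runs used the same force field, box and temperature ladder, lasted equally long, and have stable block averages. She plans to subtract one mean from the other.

I will do the subtraction as she planned. This kind of comparison becomes doubtful when the "free" values are the leftover frames of a simulation containing the ligand. Such frames can be more expanded than the peptide alone, possibly because the ligand takes up the compact conformations, and the gap then masquerades as compaction. Her free values come from a run with no caffeine in it, under matching conditions. Nothing could have sorted those conformations by binding, so they are already the right reference.

I will start by taking the unscaled replica of each run and dropping the equilibration period. For the caffeine run, I will keep frames in which any caffeine heavy atom is within about 6 Å of a peptide heavy atom. From the other run I will keep every equilibrated frame.

Next I will average the radius of gyration in each set. Neighbouring frames are correlated, so I will estimate each error by blocking, lengthening the blocks until the estimate levels off.

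The number for the figure is ΔRg = Rg(bound) − Rg(free), with uncertainty √(σ²bound + σ²free). A negative value clearly beyond that uncertainty means that the peptide is smaller with caffeine bound, and a clearly positive one means that it is larger. If the value falls within the uncertainty, I will write that there is no detectable change in mean size. Should she also want the net effect at the simulated concentration, I can repeat the subtraction using all frames of the caffeine run.

Her question concerns average size, and a proline-rich chain has little tendency to form α-helices, so the two distributions and their means will make a suitable figure. The caption will give the contact cutoff and error method, and will say that this is a prediction from one force field. No further simulation is needed.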